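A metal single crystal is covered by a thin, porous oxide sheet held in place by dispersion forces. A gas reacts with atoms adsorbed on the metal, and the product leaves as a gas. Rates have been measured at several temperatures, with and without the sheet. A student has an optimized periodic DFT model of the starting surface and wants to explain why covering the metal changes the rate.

Question 1. Why is it risky to choose one way of handling the sheet's atoms?

Answer. The sheet's lateral position during reaction is usually unknown, yet it can alter a barrier by around 0.7 eV. Complete relaxation allows sliding that distant anchoring might prevent. Lateral pinning excludes sliding that changing coverage might cause. Freezing also stops the sheet from rising over adsorbates, probably overstating repulsion. Relaxation and lateral pinning therefore serve as limiting cases, and neither always gives higher barriers. The comparison is unnecessary if bonding or measurement establishes the position.

Question 2. Which calculations should the student run?

Answer. She should build two series from the optimized start, relaxing adsorbates and upper metal layers in both. In the first, she frees the sheet entirely and records its displacement. In the second, she fixes each sheet atom's starting x and y but frees z. She runs nudged elastic bands for each series and the uncovered metal, at the coverage where each step occurs, without combining energies across series. Paths must include reactant entry and product escape through every layer, which endpoint energies cannot describe. The highest point along the gas adsorption path serves as its transition state.

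Question 3. How does she learn whether the differences matter?

Answer. She converts free energy barriers using k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors, and solves the kinetics once per series. Multiplying a step's forward and reverse constants by the same factor reveals its influence without changing equilibrium. A position-sensitive step may be irrelevant if entry controls the rate. Dividing product formation rate per site by the escape constant estimates trapped coverage, which may matter at higher pressures. Finally, she compares rates and apparent activation energies with experiment, remembering that absolute computed rates are uncertain. She trusts conclusions common to both series and presents the others as ranges.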